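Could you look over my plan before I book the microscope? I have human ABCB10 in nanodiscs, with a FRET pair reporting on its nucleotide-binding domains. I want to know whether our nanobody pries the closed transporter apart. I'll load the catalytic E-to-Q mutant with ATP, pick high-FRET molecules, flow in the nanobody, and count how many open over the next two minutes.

First establish how long they stay shut unaided. This mutation doesn't always prolong closure, and with half-minute dwells nearly everything would open without your nanobody.

With 5 mM Mg-ATP and saturating substrate, record the mutant and wild type, the latter with and without 1 mM orthovanadate. Check closed occupancy, because vanadate sometimes leaves transporters open. Time closures in long, low-power recordings and subtract the bleaching rate from their ending rate. Use a trap only if it clearly outlasts untreated wild type and your two-minute window. Then compare opening rates after nanobody and buffer-only injections.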